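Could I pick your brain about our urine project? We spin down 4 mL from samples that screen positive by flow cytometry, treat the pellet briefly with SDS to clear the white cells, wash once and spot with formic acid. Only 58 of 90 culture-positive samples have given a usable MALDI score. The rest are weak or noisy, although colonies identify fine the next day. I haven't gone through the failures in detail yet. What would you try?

I'd first sort the 32 failures by bacterial count, white cell count and organism, because my bet is too few bacteria in the pellet. Direct MALDI generally needs around 100,000 CFU/mL or more, so 64% is not unusual. The likely causes, in order, are:

1. There is too little biomass. If failures cluster at low counts, spin 10 to 15 mL, collect the washed pellet at 13,000 g for two minutes, and pipette off the supernatant carefully.
2. SDS is carrying over and suppressing ionisation. Suspect this if high-count samples fail or spots spread and look glassy. Wash two or three times with water.
3. Host material remains. Look for heavy pyuria and defensin peaks around m/z 3,370 to 3,490. Remove cells first at about 200 g for two minutes, then pellet the supernatant.
4. Gram-positives and yeasts are extracting poorly. Use a full ethanol, formic acid and acetonitrile extraction in about 10 µL of each of the last two.
5. The sample is mixed, which the plates will show and better preparation won't fix.

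For the next run, split ten high-count urines between your current method, extra washes, and a slow spin plus extra washes. Use the flow count to set a threshold for direct testing, and identify anything below it from a four to six hour subculture.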